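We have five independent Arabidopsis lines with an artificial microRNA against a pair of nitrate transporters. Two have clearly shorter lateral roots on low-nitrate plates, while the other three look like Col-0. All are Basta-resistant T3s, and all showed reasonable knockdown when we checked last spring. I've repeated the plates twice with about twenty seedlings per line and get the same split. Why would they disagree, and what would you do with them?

Most likely the three normal lines no longer knock down both transporters enough. Transgenes can silence between generations while Basta resistance persists, and last spring's measurement may not reflect roots on low nitrate.

Run qPCR for both targets on roots from those plates, using the same seed batches, Col-0 and three biological replicates, with primers spanning the cleavage sites. Check that each line is homozygous too.

If knockdown tracks the phenotype, keep the two strong lines and report all five. If it is equal throughout, suspect off-target silencing or seed batch differences, since two independent insertions are unlikely to disrupt roots alike. Check predicted off-targets and retest seed bulked together. Either way, confirm with an amiRNA-resistant rescue or a T-DNA or CRISPR double mutant.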